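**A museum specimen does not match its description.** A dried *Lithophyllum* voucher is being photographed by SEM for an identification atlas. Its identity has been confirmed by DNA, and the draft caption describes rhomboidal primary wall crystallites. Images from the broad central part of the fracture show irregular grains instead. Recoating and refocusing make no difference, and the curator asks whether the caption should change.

Image the hypothallus before editing the caption. The central tissue is perithallus, which often appears granular even in specimens with regular plates, and the epithallus usually does too. Move to the basal cells, or to prostrate cells covering a buried conceptacle. Photograph the outermost wall layer between filaments, face-on, in several cells. If rhomboids appear, keep the caption and add the tissue name. This remedy is lightly documented and reports from other laboratories are mixed, so try it on a second verified voucher before adopting it throughout the atlas.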